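If an antibiotic fails against bacteria on a catheter piece implanted under a mouse's skin, a pharmacologist naturally assumes that the bacteria tolerate it. But split the tube lengthwise beforehand, and the same drug can work. Intact tubes become plugged with host tissue, which probably keeps the drug out.

Biochemists purifying bacterial envelope complexes have a related trouble. Adding a wall-digesting enzyme to whole cells can leave the product swamped with wall-binding proteins, probably because sheltered wall survives. Digesting after the cells are broken gives a cleaner preparation. In each case, a capable agent seems to fail for want of access.

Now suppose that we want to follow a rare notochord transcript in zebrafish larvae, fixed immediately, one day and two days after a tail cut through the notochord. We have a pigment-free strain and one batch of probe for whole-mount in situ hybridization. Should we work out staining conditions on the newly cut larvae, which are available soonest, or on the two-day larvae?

Notice that time changes how enclosed the target is. Whenever a covering slows entry, conditions chosen on uncovered material tend to underestimate what lies beneath it. Our newly cut notochord resembles the split tube or broken cell, and the healed one their closed counterparts. We risk mistaking wound closure for gene repression. That happens in Xenopus tails, which seal within a day; in zebrafish, we should suspect it and check.

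So choose the two-day larvae. Unlike the catheter, they must heal before we study them, so we improve access after fixation. Start from the frog conditions: 15 minutes in proteinase K, 10 minutes per wash in PBS with 0.2% Tween, and roughly 24 hours in BM Purple with levamisole. Adjust the enzyme to preserve these smaller tails, and watch the sense controls. Then hybridize on sections of two-day siblings. If those stain where whole mounts don't, access still needs improving.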